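It seems only fair to test a shortened cell-surface receptor on the same schedule as the intact one. Yet in cell fusion assays, where a soluble peptide replaces the missing piece, that schedule understates the repair, probably because the shortened receptor engages slowly. A long preincubation with peptide improves it greatly. More generally, equal timing can treat unequal candidates unfairly.

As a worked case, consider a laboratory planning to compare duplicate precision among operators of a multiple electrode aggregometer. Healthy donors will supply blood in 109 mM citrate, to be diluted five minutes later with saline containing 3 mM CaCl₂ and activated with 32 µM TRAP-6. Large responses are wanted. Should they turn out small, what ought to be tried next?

The plan applies a customary reagent at a single early time. Wherever options approach their best at different rates, a preference established late may fail early. The two possible diluents correspond to the two receptors, and the rest after collection to the preincubation. Small responses could thus be wrongly charged to the donors or operators. The resemblance is only one of pattern, however. The peptide must be present during the wait, whereas blood rests in its tube before meeting the diluent.

For reasons not established, the calcium diluent gives about 30% less TRAP aggregation at five minutes than at 30. Plain saline gives the same at both times, and so appears to lead early, although calcium leads later.

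The laboratory should next try 300 µL of warm, plain 154 mM NaCl with 300 µL of blood, keeping the three-minute incubation. Paired runs of both diluents in several donors, at five and 30 minutes, should confirm the choice. If testing can wait until 30–120 minutes, the calcium should stay.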